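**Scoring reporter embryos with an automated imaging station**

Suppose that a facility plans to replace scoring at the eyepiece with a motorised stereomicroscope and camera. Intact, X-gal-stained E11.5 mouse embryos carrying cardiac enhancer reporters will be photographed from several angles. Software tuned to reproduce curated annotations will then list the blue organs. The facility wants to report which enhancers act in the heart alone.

Software tuned to existing annotations can inherit their omissions. Certain enhancers listed as heart-specific also drive the reporter in liver, although the support is qualitative, coming from expert review and pictures of individual embryos. Agreement with the catalogue therefore cannot validate a negative liver call.

Before tuning, have a reader who cannot see the annotations score the liver in every image set. Enhancers accessible in fetal liver are a sensible starting point, though how well accessibility picks out such cases is unknown, and inaccessible enhancers may still be active.

Then test the surface view itself. Embed a few apparently negative embryos in paraffin, avoiding xylene as a precaution against stain loss, and examine 5 µm sections in bright field and with H&E. Include a known liver-positive embryo, whose liver must remain blue, and a stained nontransgenic embryo, whose liver must show none.

Sections may or may not add anything to careful inspection. Where they alone reveal reporter stain, require sections before calling such livers inactive. Where the two agree, keep imaging intact embryos and make liver review a required step.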